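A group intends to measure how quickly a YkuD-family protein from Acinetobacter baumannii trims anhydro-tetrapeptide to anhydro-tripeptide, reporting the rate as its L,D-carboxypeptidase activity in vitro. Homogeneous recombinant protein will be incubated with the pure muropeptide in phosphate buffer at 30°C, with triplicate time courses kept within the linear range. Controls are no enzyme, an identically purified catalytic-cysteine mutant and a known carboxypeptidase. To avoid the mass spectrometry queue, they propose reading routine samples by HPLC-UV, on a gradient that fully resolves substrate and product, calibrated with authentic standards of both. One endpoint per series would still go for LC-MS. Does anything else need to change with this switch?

At the low wavelengths used for muropeptides, absorbance comes largely from amide bonds, so removing the terminal D-alanine should leave a product that absorbs a little less than its substrate. Raw peak areas could therefore misstate conversion, but calibration with authentic standards of both compounds takes care of that. The released alanine absorbs weakly and should elute near the solvent front.

What does phosphate do besides holding the pH? It suppresses electrospray ionisation and fouls sources, but it is nearly transparent in the UV and barely retained on a reversed-phase column. The routine samples are better off in this respect, and the endpoints pose only the salt handling that LC-MS would have required anyway.

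Could the protein preparation contribute something other than the intended activity? A trace of contaminating peptidase should also appear with the identically purified cysteine mutant, as should any absorbing additive from the storage buffer. Breakdown during incubation at 30°C would show in the no-enzyme control. The catalytic cysteine might oxidise over time, but appreciable inactivation would bend the time courses, and rates are being taken within the linear range.

The substrate has a second possible role, since YkuD-family enzymes can use another peptide stem as an acceptor and form cross-linked dimers. Would giving up routine mass detection hide that? A dimer would probably elute separately, and its formation would make substrate loss exceed tripeptide gain, which the two calibrations reveal. Should it happen to coelute, the LC-MS endpoint samples the stage at which most would have accumulated. Exchange of the terminal residue needs a free D-amino acid, and with pure substrate the only source is the released D-alanine, which simply regenerates starting material and is scarce at low conversion.

That leaves sensitivity, as UV detects less than mass spectrometry does. The standard curves already planned will establish the measurable range, and nothing described suggests that material is limiting.

The group can switch to HPLC-UV as proposed, keeping the existing controls and one LC-MS endpoint per series. Nothing else needs to change.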